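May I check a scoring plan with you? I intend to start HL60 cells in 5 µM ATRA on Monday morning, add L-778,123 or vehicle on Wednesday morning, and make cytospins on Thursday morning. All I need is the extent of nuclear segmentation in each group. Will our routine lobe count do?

Yes. L-778,123 keeps HL60 nuclei round despite active granulocytic transcription when it is present during the first 24 hours of ATRA. Your Wednesday addition comes at 48 hours, and adding it after Day 1 has no significant effect on lobulation. You therefore need no transcript measurements or washout to interpret these slides.

Code the slides, count lobes in intact cells using one rule throughout, and compare the distributions across independent cultures. Expect roughly three lobes in both groups, and go ahead with your routine count.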